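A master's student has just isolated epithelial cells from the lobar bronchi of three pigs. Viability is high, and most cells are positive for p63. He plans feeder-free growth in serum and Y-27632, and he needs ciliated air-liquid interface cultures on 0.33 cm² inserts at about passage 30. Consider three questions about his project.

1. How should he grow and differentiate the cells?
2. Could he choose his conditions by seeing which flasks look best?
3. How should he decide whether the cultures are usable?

**Answer 1.** He should use 2% O₂ from isolation through the whole expansion, and switch to ambient oxygen for differentiation, with Y-27632 in both phases. The expansion incubator should be humidified and run at 37 °C with 5% CO₂, with nitrogen making up the balance. The cells need collagen I and a 3:1 mixture of DMEM and F12, plus 10% serum, standard cFAD supplements and 10 µM Y-27632. He should bank vials regularly and accept uneven morphology until passages 10 to 13.

Each insert receives 66,000 cells, which is 200,000 per cm². Once they are confluent, after two to four days, he should give differentiation medium from below only. The inhibitor stays because late-passage sheets generally develop holes without it.

**Answer 2.** He could not, because the choice that matters most leaves no visible sign in the flask. Cells raised at 21% and 2% O₂ are alike in growth rate, shape, p63, E-cadherin and cytokeratin. Yet by about passage 30, those raised at 21% nearly always come off the membrane within roughly a fortnight of airlift, and their organoids break up too. Neither low oxygen nor inhibitor rescues them at that point. A quick test at passage 2 would also mislead him, since oxygen history matters little that early when Y-27632 is present.

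**Answer 3.** He should differentiate cells from every pig at the passage he needs, with and without inhibitor, for at least three weeks. Resistance in Ω·cm² is (sample ohms − blank ohms) × 0.33. Sustained values above 1,000 are achievable, whereas detachment or a return to baseline by day 14 signals failure. Cilia and mucins need separate stains and will probably be sparser than at early passage. These checks matter because the supporting evidence is thin, and 2% is not a proven optimum.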